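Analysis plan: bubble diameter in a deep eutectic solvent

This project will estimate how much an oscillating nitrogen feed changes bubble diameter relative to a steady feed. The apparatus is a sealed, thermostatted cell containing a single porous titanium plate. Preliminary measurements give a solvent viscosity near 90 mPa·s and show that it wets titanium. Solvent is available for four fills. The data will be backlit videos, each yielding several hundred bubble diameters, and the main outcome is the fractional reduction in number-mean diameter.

A quick comparison of interleaved recordings would probably underestimate the reduction. Once a plate in a viscous, wetting solvent has been exposed to oscillation, its steady bubbles can be smaller by a quarter to nearly a half, apparently because reverse pulses carry liquid into the pores. The change may last thirty minutes or until the plate is dried. Only videos made before a fill's first oscillation will therefore qualify as baseline.

Acquisition. Three fills will follow this fixed sequence.

1. The cell and plate will start clean and dry. Setup will use steady gas, and the oscillator will be tuned with the cell valved off.
2. After diameter stabilizes, six baseline videos will be taken across 45 minutes.
3. Oscillation will begin at the same mean outlet flow. After diameter stabilizes again, six videos will be taken across 45 minutes.
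4. Steady feed will resume, with a video every ten minutes for 90 minutes, labeled by elapsed time.
5. The apparatus will be drained, cleaned and dried. The next fill must reproduce the original baseline before proceeding.

Estimation. For each fill, S, O and P will denote the number-mean diameters from steps 2, 3 and 4. The primary result is 1 − O/S. Carryover, 1 − P/S, will be reported at each time point. P will never enter the baseline or a drift adjustment. Fills are the independent replicates, and videos are repeated measurements within them.

Checks. A line fitted to the baseline videos will be extended through the oscillatory period, and an effect will be claimed only if S − O clearly exceeds that projected change. Histograms from the three stages will be overlaid, since carryover tends to resemble a mixture of the other two. Recovery will require both mean and distribution to fall within baseline scatter. A plateau alone will not count.

Limitations. Evidence for this memory is sparse, and a sealed cell may exaggerate it. The fourth fill will receive only steady gas for the full duration, to show what time alone does.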